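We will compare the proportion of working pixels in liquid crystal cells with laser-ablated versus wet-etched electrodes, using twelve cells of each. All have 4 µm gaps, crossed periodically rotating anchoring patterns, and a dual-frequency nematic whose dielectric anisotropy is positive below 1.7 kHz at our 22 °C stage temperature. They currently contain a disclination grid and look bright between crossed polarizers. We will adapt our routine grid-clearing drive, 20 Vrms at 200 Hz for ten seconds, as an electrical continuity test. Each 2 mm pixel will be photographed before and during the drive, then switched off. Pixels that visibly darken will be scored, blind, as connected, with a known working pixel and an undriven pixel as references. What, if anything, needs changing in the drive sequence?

A connected pixel should darken if the drive stands the director upright through most of the cell. Your 200 Hz is well below the 1.7 kHz crossover, so the anisotropy is positive, and 20 V should be many times the reorientation threshold. Only thin layers at the patterned surfaces should remain appreciably birefringent, leaving the pixel much darker than before.

Could a connected pixel stay bright? Disclinations might persist or return, but you are scoring a 2 mm area while the field is on, so a few bright lines would not hide the change. Whether the grid clears permanently is irrelevant to that score. Switching across 4 µm at this voltage should take milliseconds, well within ten seconds. Heating would raise the crossover frequency, moving it further from your drive, and should be slight anyway.

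Could a disconnected pixel darken? Its capacitance is roughly 100 pF, assuming a relative permittivity near ten. Stray coupling of around a picofarad across a broken track would deliver only about 0.2 V, too little to darken it. A resistive connection could still pass, since the pixel's impedance is of order 10 MΩ, but such a pixel is connected and does switch, which is what you are counting. The undriven reference would reveal general darkening from illumination drift or unintended drive, and the known working pixel confirms that the voltage and optics produce a visible response.

Finally, the fabrication methods might leave different edge textures or starting brightness. Comparing each pixel with its own earlier photograph handles the brightness, and edges make up little of its area. Nothing is scored after switch-off, so the texture it relaxes into cannot affect the result.

Nothing in the drive sequence needs changing. Use 20 Vrms at 200 Hz for ten seconds, photograph during the drive, and switch off as planned.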